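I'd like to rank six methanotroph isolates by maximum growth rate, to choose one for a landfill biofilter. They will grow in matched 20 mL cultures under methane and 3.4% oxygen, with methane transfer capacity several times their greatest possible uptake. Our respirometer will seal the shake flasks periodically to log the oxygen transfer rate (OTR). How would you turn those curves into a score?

Most people would worry about methane's poor solubility, but your spare transfer capacity covers that.

I would attend to the other shared resource, which is scarce and renewed only between measurements. When consumers deplete their own source, delivery weakens progressively, and their performance increasingly reflects the apparatus.

Here each isolate draws down its headspace oxygen. Scoring the whole rise, or the time to plateau, would mix growth with gas transfer, understating rates and possibly reordering close competitors.

Expect curves on this feed to have a shoulder several hours wide, where air would give a corner. Depletion is probably one cause, and oxygen affinity may be another, so don't assume that all six will bend alike. Plot ln(OTR) against time for each flask, choose its straight segment individually, and use that slope as the score. If a segment is too short to fit, repeat the set with 5 mL fills, which should postpone the bend.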